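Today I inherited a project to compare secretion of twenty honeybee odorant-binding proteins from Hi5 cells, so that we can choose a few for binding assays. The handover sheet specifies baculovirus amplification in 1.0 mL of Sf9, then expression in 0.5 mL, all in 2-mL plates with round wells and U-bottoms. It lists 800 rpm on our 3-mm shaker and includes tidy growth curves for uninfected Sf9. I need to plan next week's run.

A cell's settling velocity rises with the square of its diameter. Those curves therefore tell me little about Hi5, or about Sf9 enlarged by infection, and either could end up on the well bottom at 800 or even 1,000 rpm. This plate and orbit call for about 1,200 rpm, so I'll use that for making virus as well as protein. The supporting evidence is narrow, so I'll test spare wells of both. Just after stopping, I want no sediment and no increase in the upper liquid's cell count upon resuspension.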